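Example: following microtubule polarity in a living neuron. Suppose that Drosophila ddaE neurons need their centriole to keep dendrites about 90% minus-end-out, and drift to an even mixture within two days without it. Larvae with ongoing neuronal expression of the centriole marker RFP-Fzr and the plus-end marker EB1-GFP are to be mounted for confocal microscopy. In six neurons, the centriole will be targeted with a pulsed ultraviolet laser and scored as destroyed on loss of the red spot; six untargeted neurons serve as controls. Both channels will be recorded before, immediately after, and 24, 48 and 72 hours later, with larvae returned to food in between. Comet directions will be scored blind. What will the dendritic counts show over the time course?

Your first uncertainty is whether losing the red spot means destruction, since bleaching takes less energy than ablation. However, a focused ultraviolet pulse can readily wreck a structure only a few tenths of a micrometre across, and your follow-up distinguishes the two outcomes. With continuing expression, a merely bleached centriole should regain RFP-Fzr in roughly minutes to hours, well before your 24-hour image. Any such cell would reveal itself and should be counted as a failed ablation.

The other clock is development. Larval life lasts roughly four days at 25 °C, and ddaE prunes its dendrites early in metamorphosis. Three days of imaging fits if you start about a day after hatching, or rear the larvae cooler.

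The effect itself is large compared with counting noise. Roughly 30 comets per neuron gives 180 per group, with a sampling error near four percentage points against a 40-point change.

On your premise, expect both groups to start near 90% minus-end-out, meaning that nine in ten comets move towards the soma. Controls should stay there. Neurons whose spot remains absent should be unchanged immediately after ablation, probably intermediate at 24 hours, and near 50:50 at 48 and 72 hours.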